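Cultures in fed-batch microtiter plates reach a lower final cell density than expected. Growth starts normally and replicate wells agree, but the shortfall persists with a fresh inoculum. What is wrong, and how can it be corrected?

Most likely the wells are receiving less glucose than your prediction assumes. Early growth runs on glucose that accumulates while cells are few, but final density is set by the total delivered. Depending on the formulation, release from polymer plates can vary with osmolality, ammonium, pH and temperature, so the datasheet rate may not apply to your medium. With standard silicone plates, a rate measured in ammonium-free buffer can overestimate the feed into ammonium medium about twofold, even at matched pH and osmolality. Enzymatic feeds depend on pH, temperature and enzyme dose.

To check, run cell-free wells of your medium, including its nitrogen source, alongside cultures, and measure glucose at a few times through to harvest, plus final culture pH. Multiply the glucose released by the expected yield, roughly 0.4 to 0.5 g dry biomass per g for E. coli or respiring yeast. Read OD on samples diluted below about 0.5, since dense samples read falsely low.

If the cultures contain almost no glucose and biomass matches that calculation, they are healthy and simply underfed. Run longer, use a faster-releasing plate or more enzyme, or reduce the fill volume in polymer plates so that each millilitre gets more feed.

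If glucose is left over, something else is stopping growth. A low pH points to acidification, common with ammonium salts, so use 100 to 200 mM MOPS for bacteria or about 100 mM MES for yeast, then recheck release because extra buffer can slow it. If pH is fine, suspect an exhausted nutrient, and supplement separate wells with nitrogen, phosphate, magnesium or trace elements. Including these in the first test saves a run.

If glucose is consumed but the yield is poor, look for acetate or ethanol, which suggest oxygen shortage or early overfeeding. Shake faster for the former and inoculate more heavily for the latter. Without those byproducts, maintenance at slow growth or the burden of expression is the likely cost, and an uninduced control will help separate them.

Should none of this close the gap, run the supplier's reference medium on a fresh plate and send them the release figures.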